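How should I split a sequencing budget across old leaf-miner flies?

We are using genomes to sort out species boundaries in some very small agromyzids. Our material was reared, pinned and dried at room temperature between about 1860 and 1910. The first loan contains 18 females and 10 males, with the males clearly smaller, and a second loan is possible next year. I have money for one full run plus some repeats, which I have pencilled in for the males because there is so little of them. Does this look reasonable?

**Accepted answer**

I would move most of that repeat money to the females. Being small is not necessarily a handicap, since a fly of only 1 mg can deliver a good genome well over a century later. What seems to matter more is the condition in which the body dried. Larger individuals may stay damp inside for longer, losing more to decay than they gained by having extra tissue.

For a first estimate, assume that between a third and a half of the females will be weak, along with one male in ten:

Weak libraries = 18 × (1/3 to 1/2) + 10 × 0.1 = 7 to 10.

Only one of those is expected to be male. For next year's loan, favour males wherever either sex would serve, bearing in mind that an XY male gives you one X at half the depth.

At the bench, leave the flies whole and incubate them unshaken in lysis buffer plus proteinase K (56°C, two hours). Reads longer than paired 50 bp are unnecessary, because the inserts will be only about 50 bp long.

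Before the full run, spend a little on shallow sequencing. Let the observed insert lengths, mapping rates and duplication override my estimate. After the full run, list the genomes that miss either 10× depth or 80% breadth, and resequence those that still have new molecules to offer. Persistently weak ones can usually be kept by recording one allele per site, namely the base seen most often.

Look also at variants found in just one specimen. If they are richer in A/T than those from fresh relatives, deamination is likely, and you should drop them wherever rare alleles would sway the analysis.

Be aware that this is an extrapolation from slender Drosophila evidence, in which size and sex are entangled, and experience elsewhere is mixed. To test it in your flies, confirm the sexes by X-to-autosome depth (near 1 in females and 0.5 in males), then compare their autosomal quality within each collector's series.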